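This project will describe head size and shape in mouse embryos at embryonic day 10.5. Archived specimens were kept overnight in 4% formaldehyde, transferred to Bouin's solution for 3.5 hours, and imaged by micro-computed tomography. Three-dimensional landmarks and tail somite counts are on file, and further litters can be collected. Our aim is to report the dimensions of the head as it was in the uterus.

We will divide each archived centroid size by 0.735 to estimate fresh size. This preparation can remove just over a quarter of linear size, so a generic allowance of 10–20% would leave the heads too small. Scanner calibration and close agreement among specimens cannot reveal that bias.

Centroid size is the square root of the summed squared distances of landmarks from their centroid. Because it is linear, no cube root will be taken. Tables will give the measurement, the factor, and a rounded estimate.

The factor is provisional. It rests on limited two-dimensional evidence, assumes similar shrinkage along every axis, and may not transfer, since laboratories report mixed results. It will not be extended to ossified skulls. The analyst will check it as follows, taking freshly dissected embryos to represent the uterine state:

1. Split each new litter across candidate fixatives, including the archive protocol, and count tail somites.
2. Photograph every embryo submerged in the same resting position when fresh, fixed, and scanned.
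3. Place identical landmarks and divide each step's mean centroid size by the fresh mean. The resulting fraction for the archive protocol will replace 0.735.
4. Superimpose the landmarks, regress out somite stage, and calculate each embryo's Procrustes distance from its fresh configuration.
5. Reposition and remeasure about ten embryos on separate days to establish whether processing effects exceed measurement error. Inspect for altered resting posture, which can imitate deformation.

Shape will be judged separately because rescaling cannot repair it. Formaldehyde–glutaraldehyde mixtures lose only about 2–8% in size, yet heads fixed with 1% glutaraldehyde can deform badly when scanned in air. Our leading candidate for new material is therefore overnight 4% formaldehyde with 5% glutaraldehyde, followed by an hour in iodinated contrast agent. Uncorrected measurements will never be pooled across fixatives.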